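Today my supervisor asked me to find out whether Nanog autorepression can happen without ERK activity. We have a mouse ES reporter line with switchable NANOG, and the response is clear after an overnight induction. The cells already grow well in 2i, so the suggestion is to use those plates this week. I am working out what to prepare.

I should run this in serum/LIF with 1 µM PD0325901 as the sole inhibitor, adapting for two passages before comparing induced and uninduced wells. That holds phospho-ERK down and removes the autorepression that 2i leaves intact.

Our existing plates would mislead me because their CHIR99021 lets phospho-ERK recover from around hour eight after feeding, at the same PD0325901 dose, whether or not I switch NANOG on. An overnight assay runs well past that. This isn't seen consistently across labs, so I'll first compare both media on one phospho-ERK and total ERK blot spanning 1 to 24 hours.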